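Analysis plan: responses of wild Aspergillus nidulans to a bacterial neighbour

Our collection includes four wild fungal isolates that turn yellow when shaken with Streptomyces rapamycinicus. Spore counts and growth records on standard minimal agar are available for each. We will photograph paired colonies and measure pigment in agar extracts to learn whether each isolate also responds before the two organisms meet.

Leave all carbon and nitrogen sources out of the bulk agar so that the fungus stays sparse. Standard minimal plates give dense colonies that barely show induction, possibly through a lower dose per cell, so responsive isolates could be missed.

Use 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells per plate, at several spacings. Fill one with supplemented fungal minimal agar (1% glucose, 10 mM nitrate) and one with M79 agar. Apply 1 µL of fungal spores (5 × 10⁶/mL) and bacterial spores (5 × 10⁸/mL), respectively, and incubate for about seven days at 30°C.

Score yellowing that precedes contact and faces the bacterium. Confirm it with the bacterium in dialysis tubing, and compare extract absorbance at 400 nm with orsellinic and lecanoric acid by LC-MS. Retest faint responders at lower density.

Experience with this design covers only one pairing, so grow each isolate alone to verify that it spreads from its plug and remains uncoloured.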